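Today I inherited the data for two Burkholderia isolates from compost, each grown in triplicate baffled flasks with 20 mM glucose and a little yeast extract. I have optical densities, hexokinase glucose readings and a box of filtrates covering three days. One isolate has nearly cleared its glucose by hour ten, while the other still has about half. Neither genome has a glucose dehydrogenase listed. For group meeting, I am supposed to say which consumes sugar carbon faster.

My first impulse is to multiply the glucose loss by six, but that assumes the carbon left the broth. These bacteria can turn glucose into gluconate, leave it outside and return to it when glucose is low. The hexokinase assay would miss all of it. The gene lists do not reassure me, since conversion can occur with no enzyme assigned to it.

Could this change the winner? Easily. Gluconate can build up to somewhere around 30 to 90 percent of the starting glucose, and even colony variants of one strain can differ. That range is poorly established across species and media, so I need my own measurements.

First I will find the sterile medium control and confirm that the filtrates span early growth to stationary phase. I need close spacing where each isolate runs low on glucose, and I will regrow them if there are gaps. Day three alone could hide the whole episode.

Next I will run proton NMR with an internal standard, quantifying glucose and gluconate together and looking for 2-ketogluconate. Their total in mM is S, and net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.

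Suppose the apparently fast isolate has 1 mM glucose and 16 mM gluconate. It has then consumed 18 mmol of carbon per litre. If the other has 10 mM glucose and 6 mM gluconate, it has consumed 24, and my ranking reverses.

Then I will graph the separate compounds and their total with the growth curves. A fall in S counts only when it stands out from the triplicate variation, and exhaustion means that S is gone. Finally, I will check biomass against carbon removed, allowing for amino acids and organic acids from the yeast extract and for losses to respiration and secretion.

If the spectra are late, I will show glucose remaining and leave the isolates unranked.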